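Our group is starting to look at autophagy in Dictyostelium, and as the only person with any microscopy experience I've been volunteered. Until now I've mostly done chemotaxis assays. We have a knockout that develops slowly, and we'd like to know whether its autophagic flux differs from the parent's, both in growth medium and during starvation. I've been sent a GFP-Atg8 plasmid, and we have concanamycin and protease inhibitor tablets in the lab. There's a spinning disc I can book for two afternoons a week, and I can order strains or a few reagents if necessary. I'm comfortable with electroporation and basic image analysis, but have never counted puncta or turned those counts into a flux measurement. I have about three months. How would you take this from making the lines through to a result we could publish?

I'd count GFP-Atg8 puncta with and without a lysosomal block, then confirm by western.

1. Weeks 1 to 3: Electroporate parent, knockout and an atg1 null from the Dicty Stock Center. Select two independent pools each (typically 10 µg/ml G418, but check your marker) and freeze early.
2. Weeks 4 to 5: Pilot the block against vehicle in parent and atg1 null cells, fed and starved. Dictyostelium needs high doses, so try 1 to 5 µM concanamycin for 30, 60, 90 and 120 minutes. Longer exposure can add nonautophagic puncta, so choose one time when parent counts rise in both media but the null's haven't changed, even if inhibition is incomplete. If no time works, try EDTA-free protease inhibitors at about 2.5 times normal strength, piloted the same way.
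3. Weeks 6 to 9: Compare log-phase cells in medium and after two hours in KK2, each with vehicle or inhibitor. Low-fluorescence SIH helps, but adapt cells first. Avoid agarose overlays, because compression induces autophagy. Take quick stacks at 0.4 µm spacing, with 50 to 100 moderately expressing cells per condition, on four separate days.
4. Weeks 10 to 12: Count blind in Fiji with fixed settings, scoring large aggregates separately, as these also form in untreated atg1 nulls. Estimate relative flux as mean puncta with inhibitor minus vehicle, and compare strains using days as replicates.

For the western, order GFP-PgkA now and measure free GFP release with and without ammonium chloride. This also becomes your main assay if neither block works. Confirm any defect with a rescue or independent knockout.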